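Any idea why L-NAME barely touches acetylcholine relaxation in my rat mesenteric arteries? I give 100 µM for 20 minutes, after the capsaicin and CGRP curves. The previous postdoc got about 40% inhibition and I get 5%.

My best bet is the order of your curves. In rat mesentery, CGRP, whether added or released by capsaicin, can shut down endothelial NO production within an hour. Prostanoids and endothelium-dependent hyperpolarisation (EDH) keep acetylcholine relaxation looking normal, leaving L-NAME little to block. Your L-NAME concentration should be enough. In order, I'd consider:

1. The earlier curves have removed the NO component. Longer washing may not restore it, so run acetylcholine and L-NAME first or in separate segments.
2. Your vessels or tone differ from the postdoc's. EDH dominates in smaller branches and with modest preconstriction, so match their branch order, constrictor and tone. Compare whole curves, because L-NAME can shift the EC50 without changing the maximum.
3. The block is incomplete. Make fresh L-NAME, check it isn't D-NAME, incubate for 30 to 45 minutes and replace it after every wash.

The quickest way to separate these is to run time-matched untreated and post-capsaicin/CGRP segments side by side, with 10 µM indomethacin to remove prostanoids and about 30 to 40 mM KCl to preconstrict and suppress EDH. Weak acetylcholine relaxation only in treated segments, with a normal response to an NO donor such as 300 nM SNAP, implicates the sequence. If both relax well and L-NAME largely abolishes this, it works and EDH or prostanoids were masking it. Relaxation that resists L-NAME in both points to the L-NAME, so try 100 µM L-NNA.

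For the real experiments, use segments that haven't seen capsaicin or CGRP. Isolate the NO component with apamin (100 nM), TRAM-34 (1 µM) and indomethacin (10 µM), then add L-NAME. Reduce the constrictor as needed to match tone, since L-NAME enhances contraction.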